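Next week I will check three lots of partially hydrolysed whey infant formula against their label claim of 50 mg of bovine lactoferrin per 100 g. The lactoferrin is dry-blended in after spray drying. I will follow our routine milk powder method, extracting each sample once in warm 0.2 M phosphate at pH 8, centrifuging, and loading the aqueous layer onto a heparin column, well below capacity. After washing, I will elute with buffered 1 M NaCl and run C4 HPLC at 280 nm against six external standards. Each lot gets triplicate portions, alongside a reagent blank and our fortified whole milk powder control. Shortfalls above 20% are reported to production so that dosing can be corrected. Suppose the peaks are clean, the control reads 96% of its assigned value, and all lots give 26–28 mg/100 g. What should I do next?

Results of 26 to 28 mg/100 g are about 46% below the claim, far past the reporting limit of 40 mg/100 g. Their agreement across triplicates and lots makes patchy blending an unlikely explanation. But a consistent dosing error and a consistent analytical loss would both look like this.

The lactoferrin goes in after hydrolysis and spray drying, so neither step can have damaged it. Clean peaks make an integration problem unlikely, and the control at 96% shows that the standards, column and HPLC are working. The load is also well below capacity. That control, however, demonstrates recovery from whole milk powder, and I am testing a formula made from hydrolysed whey.

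Could that difference hide nearly half the lactoferrin? Labs disagree widely on how well it is recovered from such formula. I measure only what dissolves in one extraction and then binds to heparin. Lactoferrin has strongly positive surface regions and associates with acidic proteins and peptides. In a hydrolysate, it could be carried into the discarded solids with aggregates, or pass through the column because peptides interfere with binding. Either would leave a clean but small peak, and external standards would correct for neither. At about 54% recovery, a correctly dosed product would give exactly my results, and production might nearly double a dose that was already right.

I cannot yet tell which explanation is true, but a known addition should separate them in about a day. If I add 50 mg/100 g, a sound method should raise the result by about 48, whereas the suspected loss would raise it by only about 27. The addition should be the production ingredient, of measured purity, mixed into the dry powder so that it faces the whole procedure.

I will therefore run spiked and unspiked portions of each lot in triplicate before requesting any dosing change. If recovery matches the control, I will report the shortfall as real. If it is low, I will report that the method is unsuitable for this formula, and measure the lots again once recovery has been fixed.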